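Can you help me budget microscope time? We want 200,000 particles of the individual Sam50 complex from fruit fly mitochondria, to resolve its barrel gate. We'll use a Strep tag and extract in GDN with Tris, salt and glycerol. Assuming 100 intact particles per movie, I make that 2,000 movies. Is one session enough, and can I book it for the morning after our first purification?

Your arithmetic treats every intact particle as one copy. Outside a bilayer, however, membrane proteins can couple through newly accessible surfaces, producing particles that are pure, well folded and unsuitable for the question.

Fungal Sam50 complexes couple through their barrel edges, one inverted against the other, with gates open. Whether fly complexes do is something to find out. If, for illustration, half your particles were pairs, you would need 4,000 movies, and including them to make up numbers would compromise the gate model.

Schedule a biochemical pilot before booking. Purify in parallel with and without 200 mM arginine, at matched pH, supplying it throughout extraction, washing and elution. The sizing buffer needs none. This tips the fungal preparation toward monomers, probably by weakening chance contacts. Compare the concentrated products on blue-native PAGE, and allow spare days for a thermal stability and aggregation screen in case you need other additives to test at extraction.

Once the gel shows mostly single complexes, collect a short screening set. Count monomers per movie from the two-dimensional classes, and divide 200,000 by that figure to size your booking.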